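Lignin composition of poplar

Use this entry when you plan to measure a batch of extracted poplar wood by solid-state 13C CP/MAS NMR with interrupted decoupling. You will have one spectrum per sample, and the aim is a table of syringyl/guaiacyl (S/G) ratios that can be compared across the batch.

1. Fit S at 153 ppm and G at 148.5 and 146.5 ppm, because subtracting a pine template gives roughly half the HSQC NMR ratio and flattens differences.
2. Freeze positions, widths and shapes after refining one typical spectrum, so that only amplitudes vary.
3. Divide the S area by both G areas added together, since G contributes two peaks.
4. Try subtraction too on a few samples spanning your range, because outcomes differ between labs.
5. Continue fitting if the two agree. Otherwise, obtain HSQC on those samples and finish the batch with whichever matches it better.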